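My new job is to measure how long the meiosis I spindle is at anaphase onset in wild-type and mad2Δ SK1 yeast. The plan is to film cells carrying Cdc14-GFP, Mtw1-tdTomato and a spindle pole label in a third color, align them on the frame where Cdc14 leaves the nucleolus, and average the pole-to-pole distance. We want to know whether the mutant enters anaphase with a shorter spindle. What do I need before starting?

Everything depends on which frame I call anaphase onset. In SK1 meiosis I, mad2Δ cells often release Cdc14 before the kinetochore cluster has even split. If I align on release, I could be comparing wild-type anaphase spindles with mutant spindles at an earlier stage, and reporting that as a length defect.

Bulk Rec8 loss does occur at anaphase I onset in mad2Δ, so I need sister strains with Rec8-GFP in place of Cdc14-GFP. In each genotype, I'll confirm that the loss follows splitting and matches the poleward separation of the kinetochores.

The Cdc14 movies still have a use. For each cell I'll plot release time minus splitting time, and negative values will show me the reversed cells. I'll also time kinetochore reclustering to splitting separately, because mad2Δ is slow there even though its total time to release is shorter. I'll add mad3Δ, which lacks the checkpoint but shows neither effect.

For the spindle comparison itself, I'll measure every genotype in the frame of bulk Rec8 loss.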